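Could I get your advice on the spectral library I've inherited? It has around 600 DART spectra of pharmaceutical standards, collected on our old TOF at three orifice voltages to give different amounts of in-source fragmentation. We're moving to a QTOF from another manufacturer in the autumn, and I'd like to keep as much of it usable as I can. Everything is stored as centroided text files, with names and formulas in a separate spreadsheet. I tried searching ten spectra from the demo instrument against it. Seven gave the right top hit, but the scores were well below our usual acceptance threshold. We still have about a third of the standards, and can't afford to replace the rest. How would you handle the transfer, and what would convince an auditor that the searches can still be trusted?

Keep the library, and use your remaining standards to validate it on the QTOF. Lower scores are expected when fragmentation differs, so you need matched conditions and a newly justified threshold.

1. Archive the originals, then merge the spectra and spreadsheet into MSP format, checking each formula against its expected ion.
2. Run about 20 varied standards on the QTOF, adjusting the in-source voltage to match each old setting. If necessary, use collision energy without precursor isolation, which retains the isotopes and adducts your library contains.
3. Inspect the three demo misses for background, ammonium adducts or isomers. Try filtering by accurate mass and giving intensities less weight.
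4. Set the threshold using half your standards, then freeze the method and test the rest against all the old spectra. Include matrix samples, close isomers and compounds absent from the library.
5. Acquire new reference spectra, including MS/MS, while each standard is out, but exclude them from that test.

An auditor will want acceptance criteria approved beforehand, false positive and false negative rates, traceable raw data and version control. Label entries as verified or legacy, and treat legacy hits as presumptive until confirmed. If validation fails, they can still shortlist candidates, so you buy standards only as needed.

Before the old TOF goes, run and retain some real samples for comparison on the QTOF.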